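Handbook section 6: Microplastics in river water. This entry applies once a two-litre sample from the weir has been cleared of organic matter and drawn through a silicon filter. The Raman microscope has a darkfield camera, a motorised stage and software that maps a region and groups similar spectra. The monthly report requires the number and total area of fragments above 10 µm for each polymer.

1. Take counts and sizes from a darkfield photograph. Quick clustered maps drop faint rims and whole fragments, sometimes retaining only half the number and a third of the area.
2. Threshold locally and compare with hand-marked fields, since software can miss or invent particles.
3. Record about 20 s near each fragment's centre, where signal is strong, and match it to a library.
4. Total the confirmed fragments and their photographed areas by polymer, which excludes natural debris.
5. Overlay one map on its photograph to check the loss yourself, because experience elsewhere is mixed.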